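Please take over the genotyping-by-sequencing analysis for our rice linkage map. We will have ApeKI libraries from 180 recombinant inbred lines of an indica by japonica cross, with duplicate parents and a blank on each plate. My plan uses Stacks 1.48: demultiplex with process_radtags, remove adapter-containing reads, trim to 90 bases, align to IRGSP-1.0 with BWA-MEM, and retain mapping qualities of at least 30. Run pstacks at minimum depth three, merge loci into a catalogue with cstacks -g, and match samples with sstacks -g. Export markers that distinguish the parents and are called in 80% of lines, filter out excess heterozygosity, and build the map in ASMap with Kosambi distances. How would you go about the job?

The useful comparison is between the markers likely to survive filtering and the number this population needs. A rice map spans roughly 1,500 cM, and selfed recombinant inbred lines carry about thirty breakpoints each. Around 1,500 well-spread markers would therefore give a dense map for 180 lines.

ApeKI cuts frequently, spreading reads over perhaps a few hundred thousand tags. The sequencing yield is unstated, but two million reads per line would give very roughly fivefold coverage. Reaching three reads in 80% of lines requires a locus to average a little over four, and more when libraries are uneven. Many loci will fail, yet even 30,000 survivors, with roughly 15 to 25% distinguishing indica from japonica, would supply several thousand markers. That margin also accommodates discarding short, adapter-containing inserts and ambiguously aligned repeats.

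Three reads are weak evidence for distinguishing a heterozygote, since all three come from one allele a quarter of the time. However, these lines should be overwhelmingly homozygous, so relatively few genotypes are exposed to that error. The depth setting also only creates a stack, after which the genotype model can leave uncertain calls missing. Collapsed paralogues should largely be removed by the mapping-quality and heterozygosity filters, while duplicate parents and blanks reveal unreliable calls and contamination.

Using -g in both cstacks and sstacks consistently matches loci by genomic position. Indels or clipping may displace some indica alignments, and restriction-site differences may remove an allele altogether. Such loci should mostly fail the parental or 80% requirement, because about half the lines would lack them. Tags from opposite ends of one fragment simply cosegregate and add little map length.

The analysis should go ahead as planned, through to ASMap with Kosambi distances. Given ordinary sequencing yield, a sound map is very likely, with some risk of local gaps where the parents share ancestry or repeats dominate.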